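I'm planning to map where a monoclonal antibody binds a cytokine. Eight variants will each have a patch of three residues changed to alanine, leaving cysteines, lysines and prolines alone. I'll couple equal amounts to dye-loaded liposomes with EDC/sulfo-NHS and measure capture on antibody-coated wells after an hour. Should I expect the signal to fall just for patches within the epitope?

You are combining two alterations, a mutation and an attachment, and assigning the outcome to one. Either can change the other's effect. In worms, a fluorescent tag slightly weakens the protein LIN-28 and thereby hides the defects normally caused by mutations that raise its level.

Your liposome linkage is the counterpart of that tag, but here it could exaggerate a defect. Patches outside the epitope might go dark too, giving you an oversized or misplaced map. I can't predict which.

Sparing the lysines doesn't keep EDC/sulfo-NHS coupling constant. Three other substitutions can be enough to extinguish the signal from a protein that still binds, probably by reducing loading or hiding its binding face. Add the same Avi-tag to the parent and all variants, at an end where the parent tolerates it. Biotinylate with BirA, remove free biotin, and load equally onto one batch of neutravidin liposomes. If you keep direct coupling, check capture with a polyclonal antibody: weak capture suggests poor loading, but good capture leaves orientation open. Assign a patch to the epitope only after confirming the loss with site-specifically attached or uncoupled protein.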